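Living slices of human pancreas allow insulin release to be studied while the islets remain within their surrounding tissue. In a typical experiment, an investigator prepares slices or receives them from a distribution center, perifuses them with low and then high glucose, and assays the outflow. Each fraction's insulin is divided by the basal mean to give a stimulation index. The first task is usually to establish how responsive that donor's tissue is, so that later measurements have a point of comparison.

Take this reference measurement after about 24 hours in well-oxygenated culture, using dishes with a gas-permeable base. Count from cutting or, for shipped tissue, from arrival.

Although the freshest slices might seem the most faithful, sectioning temporarily weakens their glucose response, and transport probably does too. Several hours in buffer seem insufficient for recovery. An immediate measurement therefore sets the reference too low and makes subsequent cultures look better than they are.

Support for this interval is thin, and it may not be optimal. Testing adjacent slices with and without rest provides a local check.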